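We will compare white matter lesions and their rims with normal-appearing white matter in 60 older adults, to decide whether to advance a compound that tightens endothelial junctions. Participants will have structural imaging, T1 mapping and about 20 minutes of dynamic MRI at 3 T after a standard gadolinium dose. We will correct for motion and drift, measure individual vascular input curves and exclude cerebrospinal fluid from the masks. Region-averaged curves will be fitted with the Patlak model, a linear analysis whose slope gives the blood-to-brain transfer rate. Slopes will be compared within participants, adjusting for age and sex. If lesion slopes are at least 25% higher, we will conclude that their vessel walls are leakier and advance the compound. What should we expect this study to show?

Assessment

Gadolinium crosses the blood-brain barrier so slowly that the Patlak slope approximates wall permeability multiplied by vessel surface area per unit of tissue. Reduced blood flow in lesions should not distort this much, because plasma flow of roughly 0.1 mL per mL of tissue per minute remains at least a hundred times the usual transfer rate. Delivery is therefore not limiting.

Surface area is a more serious matter. White matter lesions commonly have fewer perfused capillaries than normal-appearing tissue, though results are mixed, with some laboratories finding lower plasma volume in lesions and others higher. If their walls were 50% more permeable but their vessel area were 30% smaller, the slope ratio would be 1.5 times 0.7, or 1.05. A substantial leak would then miss the threshold. With that loss of area, permeability would have to rise about 80% to pass. Conversely, dilated or more numerous vessels in a rim could raise its slope with unchanged walls. Neither pairing within participants nor adjusting for age and sex removes these local differences.

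Lesions also contain more water and have a longer T1, which alters the enhancement produced by a given concentration, but T1 mapping largely handles that. Drift, motion and cerebrospinal fluid contamination can all resemble slow uptake, and the planned corrections address them. Averaging over regions and 60 participants should reduce the remaining noise, although it cannot remove a systematic difference in vessel area.

The Patlak intercept offers partial help because it estimates plasma volume. Dividing slope by intercept compensates for vessel abundance, but surface area per unit of vessel volume varies inversely with radius, so the ratio tracks permeability only if calibres are similar.

There is thus a substantial risk that lesion slopes will be similar, lower or less than 25% higher even if the walls are leakier. That outcome is moderately likely, while the ambiguity of the slope is near certain. The compound decision should rest on slopes read alongside plasma volume and their ratio, with rims assessed separately, rather than on the 25% rule alone.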